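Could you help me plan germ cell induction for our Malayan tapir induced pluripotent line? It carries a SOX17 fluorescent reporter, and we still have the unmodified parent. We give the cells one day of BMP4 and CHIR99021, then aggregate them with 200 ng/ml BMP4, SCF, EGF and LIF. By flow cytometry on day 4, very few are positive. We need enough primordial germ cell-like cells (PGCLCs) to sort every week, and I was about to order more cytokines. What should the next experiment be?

First, try leaving BMP4 out of the aggregates. After a preinduction with BMP4 and a WNT agonist such as CHIR99021, further BMP4 suppresses PGCLC formation in some lines, so adding more could make things worse.

1. Preinduce on fibronectin for 24 hours with 10 ng/ml BMP4, 6 µM CHIR99021 and 10 µM Y-27632. Keep this BMP4, because specification depends on BMP. Extending the step or adding activin A can reduce induction.

2. Seed 6,000 cells per low-attachment well in Advanced RPMI 1640 with 10% knockout serum replacement, nonessential amino acids and GlutaMAX. Add 100 ng/ml SCF, 50 ng/ml EGF, 10 ng/ml LIF, 10 µM Y-27632, 2.5 µM IWR1, 10 µM forskolin and 10 µM bpV(HOpic).

3. Divide the wells among 0, 10, 50, 100 and 200 ng/ml BMP4. Replicate zero as fully as the others, since it may become your working condition. The response can fall from the very first addition.

4. On day 4, set gates with undifferentiated cells and the reporter-free parent. Never use BMP4-free aggregates as the negative, or you may gate out your best population.

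5. Count live cells per aggregate and multiply by the positive fraction to get yield. Choose a dose on both yield and percentage.

6. Sort the positives and confirm SOX17, TFAP2C, POU5F1 and NANOS3, with reduced SOX2. SOX17 alone could also mean endoderm.

7. If induction stays poor, remove additives one at a time at your chosen BMP4 dose before raising anything. IWR1 and forskolin are more likely to be needed than bpV.

The evidence for omitting BMP4 is thin and comes from rhinoceros cells, so repeat the series independently and for every tapir clone. Preinduction may supply all the added BMP a line needs, but that explanation is unproven. Even correct markers will not show that the cells can make gametes.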